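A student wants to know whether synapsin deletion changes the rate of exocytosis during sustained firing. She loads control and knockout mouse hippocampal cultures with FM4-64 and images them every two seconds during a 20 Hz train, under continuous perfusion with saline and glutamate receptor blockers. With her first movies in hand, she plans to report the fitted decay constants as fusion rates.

Question 1. What does her plan assume, and why might that fail?

It assumes that one fusion empties a vesicle of dye. FM4-64 detaches slowly, however, and perfusion clears only free molecules, so vesicles can be retrieved still stained. The observed rate is roughly the true rate multiplied by the fraction escaping. If only half escaped, release would appear half as fast.

Question 2. What should she change, and at which stage?

She should repeat both genotypes with a β-cyclodextrin scavenger, either Captisol or Advasep-7, at around 1 mM. It belongs in the wash, the baseline and especially the train. Dye inside a vesicle becomes accessible only upon fusion, so the scavenger must be present at that moment.

Question 3. How can she tell whether the change was enough?

Laboratories have reached differing conclusions, so she should test each genotype using FM4-64 alone, FM4-64 plus scavenger, and the faster-dissociating FM2-10 plus scavenger. Agreement between the last two suggests complete escape. Faster loss of FM2-10 means she must improve clearance before comparing genotypes.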